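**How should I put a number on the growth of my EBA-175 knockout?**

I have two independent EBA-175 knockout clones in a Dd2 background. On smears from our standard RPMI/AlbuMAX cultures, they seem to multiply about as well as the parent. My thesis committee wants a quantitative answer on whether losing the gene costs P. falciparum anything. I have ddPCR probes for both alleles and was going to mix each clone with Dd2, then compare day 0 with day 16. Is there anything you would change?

**Accepted answer**

Run every competition in human serum and in AlbuMAX at the same time, after adapting the lines to each. The supplement can decide whether an invasion-ligand knockout looks nearly neutral or is rapidly outgrown, so your present design could miss a substantial cost. Nobody knows the mechanism, and the evidence is too limited to predict what EBA-175 will do.

1. Prepare a common base of RPMI 1640, HEPES, glutamine and hypoxanthine. Complete it with either 10% non-immune, blood-group-compatible human serum or 0.5% AlbuMAX II. Ideally, mix equal volumes for a third condition.
2. Reserve enough of each supplement lot for the whole run, and use matching erythrocytes and handling throughout.
3. Grow Dd2 and each clone separately in every medium for two cycles, so that temporary responses to the change can settle.
4. Pair each clone 1:1 with Dd2 as synchronized rings, in replicate wells. Use 5 mL at 5% hematocrit and 1% parasitemia. Change the medium daily and cut back regularly to 1%.
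5. Sample on day 0 and every 48 hours through day 16. With only an endpoint, the loser might already be too rare to measure.
6. Check your ddPCR against known DNA ratios, and retain only quantifiable values of the knockout fraction p.
7. Fit ln[p/(1−p)] = a − s × t for each well, with t in 48-hour cycles. Report the cost s separately by medium, and test the cycle-by-medium interaction to see whether the slopes differ.

A supplement effect is more convincing if the mixed medium falls between the others, both clones behave alike, and the pattern survives a new serum pool and erythrocyte donor. Don't assume that serum must be the harsher condition, because selection can also be stronger in AlbuMAX. If the estimates match closely, use AlbuMAX for later experiments. In the thesis, restrict your claim to the media you tested, since neither establishes fitness in an infected person.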